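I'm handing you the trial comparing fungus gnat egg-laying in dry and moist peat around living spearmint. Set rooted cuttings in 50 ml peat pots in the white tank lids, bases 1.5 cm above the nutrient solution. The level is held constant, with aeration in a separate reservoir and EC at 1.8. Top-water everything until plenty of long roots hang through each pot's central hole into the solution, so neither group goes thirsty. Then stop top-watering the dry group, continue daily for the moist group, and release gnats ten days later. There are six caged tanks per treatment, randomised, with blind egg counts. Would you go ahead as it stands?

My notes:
The gnats will respond to the water in the peat, whereas all I control is the watering can. Ten days without watering would normally dry a 50 ml pot thoroughly, but these pots sit over a tank, so I need to think about how else water could get in.

Spray from bursting bubbles is ruled out by the separate aeration, and the constant level prevents flooding. White lids should limit solar heating and the condensation that follows. Humid air underneath will slow drying, but vapour alone shouldn't keep the exposed surface wet. Nor am I worried about drought changing the mint's smell, since both groups will have plenty of roots in a mild nutrient solution.

Those roots bother me, though. A bundle squeezed through one hole is full of narrow channels, and 1.5 cm is an easy capillary lift. The peat will already be wet when watering stops, so the liquid connection is established, and the constant level means the supply never retreats. Roots may also leak water into drying peat overnight. With the plant drinking mainly from the tank, a few millilitres a day could replace much of what such a small pot loses.

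Would a partial difference be enough? I can't count on it, because egg-laying probably levels off once the surface is damp enough. Pots that are somewhat drier could collect just as many eggs, and I would wrongly conclude that moisture doesn't matter around mint. Six randomised tanks each and blind counts can't rescue two treatments that feel the same to a gnat.

I won't start the full trial as it stands. Wicking is only a risk, but I put it at roughly even odds of spoiling the contrast. I'll first take one fully rooted tank through the ten days, comparing surface and deeper peat from watered and unwatered pots by oven-drying. If the unwatered peat stays damp, I'll widen the air gap in both treatments until it dries.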